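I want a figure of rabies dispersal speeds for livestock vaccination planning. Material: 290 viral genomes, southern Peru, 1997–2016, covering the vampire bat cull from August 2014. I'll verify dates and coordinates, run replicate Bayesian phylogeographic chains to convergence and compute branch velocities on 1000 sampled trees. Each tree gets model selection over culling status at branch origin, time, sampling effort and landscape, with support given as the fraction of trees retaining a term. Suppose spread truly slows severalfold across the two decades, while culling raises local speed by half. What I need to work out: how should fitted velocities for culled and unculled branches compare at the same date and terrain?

Each processing step could add a pattern of its own. Repeated model selection can retain culling by chance, and the 1000 trees share the same data, so retention measures robustness to phylogenetic uncertainty and is not a p value. However, chance selection has no preferred direction and would not systematically cancel the real 50% increase supposed here.

Labelling branches by culling status also labels them by date, because culled branches all begin in or after August 2014, when spread is slowest. A threefold decline combined with a 1.5-fold increase would leave them at half the speed of early branches. That could reverse a pooled comparison, but time is in the model, and contemporary unculled branches separate the two effects. Assigning status at the origin may also dilute the contrast when lineages leave culled areas, though these recent branches have had little time to do so.

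At the same date and terrain, fitted velocities should therefore be roughly 1.5 times higher for culled branches, perhaps somewhat less after reconstruction error. The figure should show a declining unculled curve, with the culled curve above it from August 2014 and uncertainty bands across trees. Both can lie well below the speeds of the late 1990s.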